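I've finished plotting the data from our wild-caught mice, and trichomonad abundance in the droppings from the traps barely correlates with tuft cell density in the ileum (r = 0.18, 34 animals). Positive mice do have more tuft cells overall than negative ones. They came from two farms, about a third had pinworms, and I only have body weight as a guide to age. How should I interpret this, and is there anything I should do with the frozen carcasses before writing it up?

I'd read this as evidence that carrying trichomonads is associated with more tuft cells, while the effect of abundance remains unresolved. With 34 animals, r = 0.18 has a 95% interval of roughly -0.17 to 0.49, so you can't exclude a moderate relationship. A weak correlation is also unsurprising. Trap droppings vary in age, and even fresh ones can be a poor guide to cecal burden, which tends to track the ileal tuft response better in lab mice and may do so in yours. The response may also plateau at modest loads. Wild mice also differ in diet, trichomonad species and other infections.

The carcasses are worth opening, chiefly to measure cecal burden and to look for other worms. Thaw them once in the cold, and first take weighed samples of cecal contents (about 150 mg if available) for qPCR, since freezing ruins wet mounts. Ileal contents give erratic protist qPCR, so don't rely on them. Sequence the ITS region from positives, because different trichomonads may not stimulate tuft cells equally. Then search the remaining gut under a dissecting microscope, especially for Heligmosomoides and tapeworms. Small intestinal helminths are strong tuft cell inducers and matter more here than pinworms, though I'd count those too. Record sex, body length and reproductive condition, and take the eyes for dried lens mass, which usually tracks age better than body weight, although freezing adds error. I wouldn't attempt more histology on thawed gut.

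For the analysis, model tuft density against trichomonad status, farm and helminth status, then check whether adding age changes the estimate. That is about all 34 animals will support. Plot the points by farm to make sure the positive versus negative difference isn't simply a farm difference, and test log abundance among positives only, separately for cecal contents and droppings.

If cecal burden correlates where droppings didn't, the droppings were probably the limitation. If it stays flat, report the association with carriage, give the interval for abundance, and offer a plateau as one possible explanation. Either result is worth writing up. If the carcasses are unusable, describe your measure as fecal shedding and say that cecal burden remains untested.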